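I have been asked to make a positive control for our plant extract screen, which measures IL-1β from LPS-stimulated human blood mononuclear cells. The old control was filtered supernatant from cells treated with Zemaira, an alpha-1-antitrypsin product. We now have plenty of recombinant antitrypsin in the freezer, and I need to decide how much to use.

Before choosing a dose, I need to know whether its Cys232 is free, because filtrate activity tracks that thiol. Zemaira's purification includes reduction. Our recombinant stock could be thiol-poor, like Prolastin, in which case I should expect essentially no suppression. Activity against ATP-triggered release would not reassure me, since that ranking runs backwards. I will buffer-exchange both proteins, assay thiols fluorimetrically and divide blank-corrected thiol molarity by protein molarity. The evidence is thin, so I will also pilot both filtrates, and reorder Zemaira if ours fails.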